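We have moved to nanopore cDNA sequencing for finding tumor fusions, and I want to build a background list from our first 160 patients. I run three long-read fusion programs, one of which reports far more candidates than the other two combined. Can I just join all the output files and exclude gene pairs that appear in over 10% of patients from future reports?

Joining them lets your most talkative program write the exclusion list. Whatever the read length, its repeated false calls can get a real fusion banned. Record which programs support each pair in every past and future sample, and start by requiring two. Only then calculate the fraction of your 160 patients who qualify and apply 10%, assuming your drivers fall well below that. If a pair recurs in one program alone, set that vote aside and inspect the others. These settings are unproven for long reads, so tune them against samples with confirmed fusions.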